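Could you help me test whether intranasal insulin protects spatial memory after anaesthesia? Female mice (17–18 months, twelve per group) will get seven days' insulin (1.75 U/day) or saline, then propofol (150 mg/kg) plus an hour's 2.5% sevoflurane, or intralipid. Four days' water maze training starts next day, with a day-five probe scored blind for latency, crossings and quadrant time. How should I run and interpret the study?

Let's follow the memory from pool to spreadsheet. A mouse has to see the cues, learn the location, retain it and swim there before we get a number.

The swimming step could leak into our scores, since a sluggish mouse arrives later and crosses less often even if it remembers perfectly. To fake an effect, though, speeds would have to differ appreciably between groups on day five. Sevoflurane and propofol sedation wears off within hours, and any glucose drop from absorbed insulin is similarly brief. Some grogginess in the first training session is plausible, but a motor deficit at the probe is unlikely. Quadrant time also depends little on speed, and our tracks give us speed for free.

Further upstream, we could lose mice or add injury during anaesthesia, because this combination is deep for old animals. Warming to 37°C, supplying oxygen and watching breathing should keep that small. We check glucose around dosing and anaesthesia, and record any losses by group.

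So we can run the study as planned, crossing insulin or saline with anaesthesia or intralipid. We habituate the mice to awake nasal dosing, give about four trials daily from varied starts with fixed cues and water temperature, and dry and warm them afterwards. About 24 hours after the last session, we run a 60-second probe without the platform, taking quadrant time as primary, with crossings and latency in support. Saline controls should exceed the 25% chance level, and anaesthetised saline mice must do worse than those controls for there to be anything to protect. If insulin narrows that gap, tested as the insulin-by-anaesthesia interaction, with similar swim speeds, we read it as protection of spatial learning and memory. Equal improvement in both insulin groups would instead mean general enhancement.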